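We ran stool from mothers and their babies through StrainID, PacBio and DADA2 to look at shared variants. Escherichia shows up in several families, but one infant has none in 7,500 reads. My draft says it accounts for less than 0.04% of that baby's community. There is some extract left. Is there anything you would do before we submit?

Remove the 0.04%. Long-amplicon profiling can give zero reads for a genus exceeding 10%, even while finding it in other families, so depth sets no ceiling.

Sequence the leftover extract with V3–V4 primers, alongside known positives and extraction blanks. If Escherichia clearly exceeds the blanks, your zero was false. If it does not, cite that assay's validated detection limit. Without this test, write "not detected, which does not establish low abundance."

Not every lab sees these losses, so check yours using a mock community of infant gut strains.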